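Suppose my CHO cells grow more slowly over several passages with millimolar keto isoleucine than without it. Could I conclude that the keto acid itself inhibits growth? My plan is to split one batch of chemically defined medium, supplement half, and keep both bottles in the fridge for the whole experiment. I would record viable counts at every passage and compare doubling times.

Not yet, because your bottles may also differ in riboflavin. Keto isoleucine can lower it with no cells around. At 10 mM in one refrigerated CHO medium, only about a third of the LC-MS signal remains. My bet is that it makes the vitamin fall apart faster.

Measure riboflavin in both bottles by standard addition, after mixing and across your storage period, including foil-wrapped portions. If only the unwrapped medium loses it, foil would be my first try. Otherwise I'd have a go at adding the keto acid at each passage or topping up the vitamin, and then measure again. Should you calculate uptake too, start from each bottle's own value, or you'll charge the storage loss to the cells.

Even with a gap, I'd call the shortage only a suspect for slow growth. Passaging in depleted medium can kill CHO cells, but the keto acid might be doing everything. Compare doubling times at equal measured riboflavin, and rule out the shortage for any slowdown that remains.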